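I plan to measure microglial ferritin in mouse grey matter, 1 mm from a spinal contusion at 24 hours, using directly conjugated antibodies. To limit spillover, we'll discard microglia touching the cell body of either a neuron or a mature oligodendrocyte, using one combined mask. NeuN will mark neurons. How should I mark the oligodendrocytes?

Leaked mouse IgG is the usual worry in injured cord, but you have no anti-mouse secondary to detect it.

A subtler issue is that identity markers can reach beyond the cells they were validated on. A mouse gene-deletion driver regarded as kidney-specific, for instance, can also act in the spine, possibly causing defects blamed on the kidney. Likewise CC1, the standard oligodendrocyte marker, works in sham grey matter and injured white matter but can label grey matter neurons a day after contusion, so their proteins get assigned to oligodendrocytes.

That error matters only when the answer requires telling those two apart. Your mask treats them identically, and a CC1-positive neuron belongs in it anyway. Use CC1 as usual, merge it with NeuN, and measure the microglia that remain.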